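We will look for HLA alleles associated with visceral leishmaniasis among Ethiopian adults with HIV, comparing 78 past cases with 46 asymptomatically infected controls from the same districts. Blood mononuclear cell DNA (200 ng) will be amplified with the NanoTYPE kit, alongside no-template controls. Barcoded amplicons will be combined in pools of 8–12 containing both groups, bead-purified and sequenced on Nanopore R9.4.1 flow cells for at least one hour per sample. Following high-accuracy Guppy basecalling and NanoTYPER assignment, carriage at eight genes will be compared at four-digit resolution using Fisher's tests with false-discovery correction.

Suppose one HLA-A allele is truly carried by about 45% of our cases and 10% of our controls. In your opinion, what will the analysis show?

Your frequencies correspond to about 35 of 78 cases and 4 or 5 of 46 controls carrying the allele, an odds ratio of roughly 7. The question is whether anything in the workflow could erode a difference that large.

Nanopore miscalling is one candidate, since individual R9.4.1 reads have error rates of several percent, especially in homopolymers. However, alleles are assigned from many long reads, and an hour of sequencing per sample should normally give hundreds or more per locus. Random errors largely disappear in the consensus, and many remaining ambiguities concern noncoding differences that don't affect four-digit types. To lose this association, you would need something like five or more case carriers missed, or several controls falsely assigned this particular allele. At HLA-A, I would expect at most one or two relevant miscalls among samples passing quality checks. Mixing both groups in each pool also makes it unlikely that a poor run would favour either one.

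Multiple testing is the other consideration. Eight genes might yield roughly 100–200 alleles, but Fisher's test on these counts gives a p value of roughly 0.0001 or a little below. Even if this were the only real association, its adjusted value would be around 0.005–0.02. The correction could easily hide modest associations, but it should not remove this one.

I expect the analysis to show that this HLA-A allele is significantly more common in past cases and survives false-discovery correction at 5%. The odds ratio should be near 7, with a wide 95% confidence interval of roughly 2.5 to 25. You could report it as associated with having developed visceral leishmaniasis among infected adults with HIV, although the size of the effect would be imprecise and the causal variant could be another on the same haplotype.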